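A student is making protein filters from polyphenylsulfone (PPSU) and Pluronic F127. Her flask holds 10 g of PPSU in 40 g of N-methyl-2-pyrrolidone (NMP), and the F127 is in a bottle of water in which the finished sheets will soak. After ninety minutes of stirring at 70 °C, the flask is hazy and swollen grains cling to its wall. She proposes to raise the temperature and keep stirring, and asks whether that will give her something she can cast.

**Question 1. When would heating be the wrong response to haze with these materials?**

Heating fails when about 10–15 wt.% F127 shares the NMP with 20 wt.% PPSU. That mixture is two-phase from 20 °C to the solvent's boiling point. It is cleared by chilling to about −16 °C and returning only to room temperature, where it separates slowly enough to be cast.

**Question 2. Can that explain the appearance of her flask?**

It cannot, because her F127 is in a separate bottle and meets the PPSU only after the sheets have formed. The flask contains just PPSU and a good solvent for it. The swollen grains and the brief, mild heating point to polymer that has not finished dissolving.

**Question 3. What should she do next?**

She should go ahead with her plan, stirring vigorously at 120 °C for about five hours, until the grains disappear. She can then degas the closed flask at 60 °C for about 12 hours, cool it to room temperature, check its clarity and cast. No cold step is needed.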